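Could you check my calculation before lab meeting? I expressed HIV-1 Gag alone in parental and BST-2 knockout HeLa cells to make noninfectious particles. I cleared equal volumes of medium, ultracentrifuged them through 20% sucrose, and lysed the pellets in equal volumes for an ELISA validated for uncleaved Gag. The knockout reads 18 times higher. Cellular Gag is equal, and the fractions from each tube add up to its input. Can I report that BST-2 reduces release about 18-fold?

Yes, the ordinary ratio is the right one here.

Trouble arises when the ELISA is run directly on clarified medium. BST-2 holds back particles but need not hold back free antigen, which can then supply most of the restricted sample's signal. A 5–8-fold difference in medium is therefore a probable lower bound, and might correspond to 20–40-fold in particles. Laboratories disagree about this gap, so compare pellet with input in both lines if you ever want to switch to assaying medium.

Your readings, however, come from material that passed through sucrose, leaving the soluble antigen behind. Your fractions also add up, which argues against a lost pellet inflating the effect. No correction or further spin is needed.

Divide the knockout value by the parental value within each independent experiment, and report the geometric mean with its confidence interval. Equal cellular Gag means that normalizing for expression will leave the answer unchanged. Write that parental cells released about 18-fold less particle-associated Gag. That also describes particle number, provided Gag content per particle is comparable.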